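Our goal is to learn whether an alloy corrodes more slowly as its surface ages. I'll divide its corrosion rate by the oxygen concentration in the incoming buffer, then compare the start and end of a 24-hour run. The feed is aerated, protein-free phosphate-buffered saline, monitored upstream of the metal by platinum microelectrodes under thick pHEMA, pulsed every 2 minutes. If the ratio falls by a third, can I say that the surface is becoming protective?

Your oxygen sensor alone could produce that fall. In air-saturated buffer, these electrodes gain roughly two thirds in signal during a day of 2-minute pulses. Your denominator would grow, making an unchanged alloy look increasingly protected.

Hourly pulsing reduces this drift about twentyfold and suits a day-long comparison. Presoak the sensor in the saline for at least a day, and use 20-second pulses at −0.5 V against Ag/AgCl, averaging the final 5 seconds. Pulse only once an hour, and divide each corrosion rate by its matching hourly oxygen value.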